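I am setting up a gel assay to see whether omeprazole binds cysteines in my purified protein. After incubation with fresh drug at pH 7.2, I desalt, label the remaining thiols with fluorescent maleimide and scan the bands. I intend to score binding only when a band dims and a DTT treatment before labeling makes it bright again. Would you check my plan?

Your rule could discard real binding. Without acid activation, omeprazole can block cysteines in a form that DTT cannot release, probably through a carbon-sulfur bond at benzimidazole C2. Such bands would stay dim.

Score blocking and reversibility separately. Run vehicle, unacidified drug and acid-activated drug at the same final pH, each with and without 5 mM DTT for 15 minutes. Remove DTT before labeling, and normalize fluorescence to protein loading. Because the linkage and its generality are uncertain, follow up persistent dimming with denaturing reduction and tandem mass spectrometry.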